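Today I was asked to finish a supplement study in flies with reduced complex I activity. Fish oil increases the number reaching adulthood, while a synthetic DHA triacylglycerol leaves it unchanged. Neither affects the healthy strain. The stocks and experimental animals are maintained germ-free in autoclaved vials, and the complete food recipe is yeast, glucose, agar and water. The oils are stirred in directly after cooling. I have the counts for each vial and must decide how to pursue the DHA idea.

With a mitochondrial mutant, I would worry about this pattern if the food contained nipagin or another additive that stresses mitochondria. Such an additive can hide a purified compound's benefit while the natural source still works. But these flies live on sterile food with four ingredients and no preservative, and the oils go in without a solvent. That explanation does not apply, so I will keep the medium and work through the ordinary possibilities.

First I will check the material. DHA oxidizes readily, so I need to verify its purity and look for oxidation both in the bottle and after time in the food. I will also measure the DHA content of the fish oil to confirm that the doses really matched.

Next comes a dose series at half, equal to and twice the amount supplied by the oil. Plain food and fish oil will run alongside it, and the healthy strain will get every diet so that I can see adverse effects. I will begin with five vials of 25 newly hatched larvae for each condition and let the variation between vials determine whether I need more.

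Then I will measure DHA in washed larvae with cleared guts, taken from spare vials. If the synthetic lipid delivers much less than the oil, I have a reason to change the formulation. If delivery is similar, I will try EPA alone and with DHA, followed by fractions of the oil.

For each diet, the benefit is its proportion surviving minus the proportion on plain food, with uncertainty calculated across vials. If intact DHA reaches the tissues and the intervals exclude a useful benefit, I will report that it is insufficient alone over this dose range.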